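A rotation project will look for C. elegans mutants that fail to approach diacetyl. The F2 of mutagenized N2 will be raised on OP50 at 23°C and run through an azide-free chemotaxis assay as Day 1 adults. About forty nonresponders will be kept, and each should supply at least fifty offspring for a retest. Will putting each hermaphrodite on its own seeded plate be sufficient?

A lone hermaphrodite's remaining brood is roughly the sperm she made minus the sperm she has used. When selection waits until Day 4, that balance is low, and an earlier, temporary FUdR treatment plus young males recovers more progeny than males alone.

These worms are picked on Day 1, however. A normal hermaphrodite makes around three hundred sperm and still has most of them then, comfortably above the fifty required. Neither drug nor males are needed. Put each nonresponder on its own plate, let it self-fertilize, and retest the offspring.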